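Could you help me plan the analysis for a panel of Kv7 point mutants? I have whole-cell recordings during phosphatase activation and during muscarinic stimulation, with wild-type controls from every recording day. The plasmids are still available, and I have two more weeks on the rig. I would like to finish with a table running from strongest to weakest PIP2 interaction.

Most people would sort by resistance to depletion, but a mutant can withstand both treatments and still require extra PIP2, possibly because it exchanges lipid slowly. Spend your fortnight measuring current density at saturating voltage, with and without the lipid kinase PIP5K, in otherwise matched transfections. Divide the boosted mean by the basal mean. A larger ratio points to weaker apparent affinity when surface expression is normal and low currents reach wild-type levels. Give decay and recovery their own columns. Such reversals are sparsely documented, so verify any with diC8-PIP2 concentration-response curves.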